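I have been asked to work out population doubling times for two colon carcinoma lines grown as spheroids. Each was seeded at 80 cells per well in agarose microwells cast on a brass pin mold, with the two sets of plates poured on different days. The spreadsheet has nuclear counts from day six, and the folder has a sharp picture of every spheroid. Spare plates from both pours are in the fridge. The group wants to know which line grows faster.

Doubling time is t × ln 2 / ln(N/N₀). I have N, but the 80 is only a ceiling on N₀. Pulling pins out of agarose can tear the walls, which then snag cells even though nothing adheres to the gel. A tenth to a half may be caught, mostly for days, while the rest form a handsome spheroid. Losing half would hide a whole doubling, and unequal damage between pours could pass for a difference between lines.

So I need N₀ for each line in its own batch of plates.

1. I will repeat the seeding from a stirred suspension and count about ten test dispenses.
2. At a fixed time zero, I will image fluorescently labeled cells in several spare wells from rim to bottom. This matters most, since the existing pictures show only the spheroid's plane.
3. I will take N₀ as cells delivered minus cells outside the aggregate, and divide by cells delivered for the collected fraction.
4. I will check that against nuclei in a few aggregates fixed before much division.
5. I will list seeded and measured numbers separately, with standard deviation, well count and time, and note that N₀ came from a repeat seeding.

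If the walls are clear, the delivered count goes into the formula. I cannot borrow the rough loss range as a correction, because it is thinly supported. Until I have measurements, I will report 80 seeded, incorporation unmeasured, and leave the ranking open.

Should losses be large or erratic, polishing the pins is unlikely to help. I would shape future wells with air, using 100 µL of 1.5% agarose at 40 °C per well of a 96-well plate. A flat-tipped needle with a 260 µm bore, centered 3 mm above the liquid, delivers filtered 25 °C air at about 10 L/min for 30 seconds. I would tune flow and height for a steady hollow, then confirm settling by imaging.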